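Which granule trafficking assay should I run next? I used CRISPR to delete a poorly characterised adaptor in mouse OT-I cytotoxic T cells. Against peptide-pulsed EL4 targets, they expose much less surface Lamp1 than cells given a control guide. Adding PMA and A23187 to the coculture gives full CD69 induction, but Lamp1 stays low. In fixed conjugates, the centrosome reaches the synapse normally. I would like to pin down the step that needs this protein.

Test adhesion before trafficking. The drugs bypass TCR signalling, but alone they can give strong CD69 with only modest degranulation. The extra secretion elicited by targets still needs integrins. Losing talin, which links integrins to actin, produces your whole pattern, including normal centrosome polarisation.

1. Give both genotypes no stimulus, drugs alone, pulsed targets alone, or both. Start with 10 ng/mL PMA and 1 µM A23187, titrate the peptide, and include 10 µg/mL LFA-1-blocking antibody and an isotype control. Read Lamp1 and CD69 at 90 minutes.

2. Subtract Lamp1 with drugs alone from Lamp1 with drugs plus targets. This is the comparison that matters most. Selective loss of that difference suggests faulty contact. A lower drugs-only response suggests faulty secretion, provided controls rise clearly above background.

3. Mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive flow events by all T cell events. Your images include only cells that managed to attach.

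4. Compare beads carrying peptide-MHC with beads carrying peptide-MHC and ICAM-1 together. Separate beads give no boost. If the knockout loses the ICAM-1 boost, suspect the LFA-1 pathway.

5. If integrins are implicated, measure adhesion to ICAM-1 and pulling on DNA tension probes, since cells can bind without pulling. A distinct role for force is less certain than the need for contact.

Stain your EL4 cells for ICAM-1 too. Without it, LFA-1 blockade may do nothing even though other integrins matter.

The evidence is mostly from cultured mouse cells and results differ between labs, so check the drugs-only response and the effect of blockade in your controls. Move to granules once contact proves intact. For now, report a degranulation defect that bypassing proximal TCR signalling does not rescue, with adhesion, delivery and fusion all open.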